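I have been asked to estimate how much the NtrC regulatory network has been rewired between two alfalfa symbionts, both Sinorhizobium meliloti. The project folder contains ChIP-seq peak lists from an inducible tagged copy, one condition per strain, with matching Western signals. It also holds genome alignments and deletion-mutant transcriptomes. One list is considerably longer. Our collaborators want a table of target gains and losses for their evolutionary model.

Their model will treat every missing peak as an evolutionary event, so I must establish that the absences are real. Equal NtrC can conceal a roughly fivefold gap in phosphorylation, and sites can go undetected on either side of that gap. The longer list could even belong to the less phosphorylated strain. I need both strains at two induction levels before scoring anything.

1. I will find a low dose that restores regulation, set a second about four times higher, and verify by Western that NtrC increases.
2. I will measure phosphorylation in all four conditions by Phos-tag, keeping lysates cold and unboiled to preserve phospho-aspartate and including a heated control. The fraction is shifted signal over shifted plus unshifted signal. Multiplying by abundance suggests which strain needs more induction, but is not a normalization.
3. I will run replicated ChIP-seq on all conditions in parallel, including untagged and uninduced controls.
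4. I will require enrichment above four and an irreproducible discovery rate below 0.05 throughout. A site passing in each strain at either dose is shared and leaves the gain-and-loss table. I will retain separate lists by dose, since weak binding at low induction may be physiological.
5. I will compare enrichment locus by locus, splitting promoters from other sites, and revisit absences with a relaxed cutoff. Many weak peaks strengthening over identical DNA would suggest a global activity difference. Opposite shifts in the two classes could also reflect phosphorylation. Persistently poor signal may require another dose.
6. I will repeat ChIP-seq in a kinase-deficient version of the more phosphorylated strain, because even absence at both doses does not prove loss.
7. I will examine the survivors for missing genes or altered promoters and consult the transcriptomes, expecting that only a minority may be directly regulated.

I must tell our collaborators that the two-dose evidence is narrow and correlational, and that other labs' results are mixed. Whether induction recovers sites favored by low phosphorylation is untested. The kinase mutant is our check on how NtrC actually behaves.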